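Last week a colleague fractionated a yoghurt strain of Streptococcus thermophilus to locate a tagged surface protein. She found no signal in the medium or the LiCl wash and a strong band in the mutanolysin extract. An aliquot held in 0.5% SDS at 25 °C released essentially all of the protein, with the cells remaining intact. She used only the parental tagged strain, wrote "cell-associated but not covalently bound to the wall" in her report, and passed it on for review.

Bands in these fractions appear when a treatment either disrupts a protein's contacts with the cell or destroys the structure holding it. Mutanolysin does the latter, so it can release anchored and unanchored proteins alike. This creates uncertainty when digestion is the only treatment that works, and a covalent claim then needs a sortase-null strain, a motif mutant or chemical evidence.

Here, mild SDS removed essentially all the protein from intact cells. Detergent at room temperature does not cut a bond to peptidoglycan, so her straightforward interpretation is sound. The empty LiCl lane does not conflict with it, because salt and detergent release different sets of proteins. The digest came from a separate aliquot that still carried the protein, which explains its band.

The report can go forward with its present wording, and no additional strains are needed. She should show the fractions together at equal cell equivalents and give the wash conditions in the legend, as she would for any extraction figure.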